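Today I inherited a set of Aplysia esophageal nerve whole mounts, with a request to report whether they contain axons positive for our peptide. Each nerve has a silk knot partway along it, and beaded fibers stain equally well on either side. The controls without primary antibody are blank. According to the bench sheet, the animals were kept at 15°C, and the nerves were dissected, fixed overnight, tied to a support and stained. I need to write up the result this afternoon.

Rejecting these slides because neither side faded would waste good data. Even staining is inconclusive when a nerve is tied in a living animal to locate cell bodies, and there I would allow three days for the disconnected axons to lose their signal. These knots went on after fixation, when neither transport nor degeneration could occur, so even staining is what I should expect. I will score the fibers against the controls as usual and report that immunoreactive axons run along the nerve.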